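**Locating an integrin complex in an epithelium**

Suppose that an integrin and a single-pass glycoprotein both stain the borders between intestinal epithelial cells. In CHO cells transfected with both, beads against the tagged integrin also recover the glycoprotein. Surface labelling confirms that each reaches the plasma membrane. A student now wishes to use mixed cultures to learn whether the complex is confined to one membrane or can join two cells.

Include a culture in which cells expressing both integrin and glycoprotein meet cells expressing a differently tagged glycoprotein, and probe for that second tag. An integrin may recover glycoprotein from a neighbour only when its own cell supplies a copy too. Giving each population just one protein would then fail every time, even with excellent surface expression.

**Survey expression.** Establish which intestinal cells make each protein, counting weak expression, and whether CHO cells make the glycoprotein. The additional culture matters most when the proteins naturally share a cell or the glycoprotein binds itself.

**Build two versions.** Place Myc or HA in the glycoprotein's cytoplasmic region without disturbing binding motifs. Keep the HA plasmid out of all integrin transfections.

**Arrange four pairings.** Hold integrin and HA expression as even as possible.

- Pairing A combines integrin cells with HA cells.
- Pairing B, the crucial one, combines integrin-plus-Myc cells with HA cells.
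- Pairing C combines Myc cells with HA cells to reveal sticking without bait.
- Pairing D combines integrin-plus-Myc cells with empty-vector cells to reveal antibody cross-reaction.

**Allow contact.** Detach and mix the cells roughly a day after transfection, then grow them together for two days. Keep some of B's two populations separate and unite them only as lysates, which measures association in the tube.

**Precipitate and blot.** Capture the integrin, then detect integrin, Myc and HA in both input and bound fractions. Calculate HA signal divided by captured integrin. HA alone specifically marks material from the other population.

**Interpret.** Require C to be clean and the ratio to surpass both D and the united lysates. Signal in B without A supports a spanning complex that depends on glycoprotein beside the integrin. Signal in both shows that the added copy is unnecessary. Two negatives mean only that this assay detected no such complex.

Support for this behaviour comes from a single overexpressed pair, and its prevalence is unknown. Direct contact and necessity in tissue each need separate experiments.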